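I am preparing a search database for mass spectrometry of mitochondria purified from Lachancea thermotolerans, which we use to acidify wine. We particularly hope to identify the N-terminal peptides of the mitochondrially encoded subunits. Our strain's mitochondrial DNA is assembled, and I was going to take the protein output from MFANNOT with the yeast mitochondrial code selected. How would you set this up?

Your interest in N-terminal peptides makes exact starts essential, and MFANNOT's yeast setting, table 3, often misplaces them. It accepts upstream AUA triplets as initiators, adding spurious residues that can hide the real terminal peptide from your search. Locate the genes with `-g 4` instead and confirm their AUG starts. Then build the database by joining the exons and translating them yourself, since table 4 would put leucine where Lachancea reads CUN as threonine. Use table 3 for that step, modified to keep AUA as isoleucine if conserved positions support it.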